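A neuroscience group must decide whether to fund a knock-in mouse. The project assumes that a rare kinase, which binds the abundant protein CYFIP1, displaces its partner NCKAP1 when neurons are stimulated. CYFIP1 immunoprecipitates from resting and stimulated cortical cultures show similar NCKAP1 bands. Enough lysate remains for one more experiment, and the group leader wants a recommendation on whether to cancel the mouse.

Question 1. What should be done before deciding?

Answer. Spend the remaining lysate on a pulldown of the kinase, using an antibody against the total protein and an IgG control. Probe for kinase, CYFIP1 and NCKAP1, then calculate NCKAP1/CYFIP1 and CYFIP1/kinase for each condition. Allow milligrams of lysate, since recovery will be low.

Question 2. Why can the existing blots not justify cancellation?

Answer. They average over every CYFIP1 complex. The expected decrease is about f × d, where f is the fraction bound to kinase and d is the share of those losing NCKAP1. If f were 0.02, even complete displacement would dim the band by just 2%. Similar bands are expected whether the premise is right or wrong.

Question 3. Which outcome would favor funding?

Answer. Stimulation should reduce NCKAP1/CYFIP1 while leaving CYFIP1/kinase and the inputs steady. Parallel loss of both subunits would show only weaker binding. Even a favorable result could mean that the kinase prefers CYFIP1 that is already free, so test a kinase inhibitor in fresh cultures before committing. Whether this small pool matters to neuronal function would remain open.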